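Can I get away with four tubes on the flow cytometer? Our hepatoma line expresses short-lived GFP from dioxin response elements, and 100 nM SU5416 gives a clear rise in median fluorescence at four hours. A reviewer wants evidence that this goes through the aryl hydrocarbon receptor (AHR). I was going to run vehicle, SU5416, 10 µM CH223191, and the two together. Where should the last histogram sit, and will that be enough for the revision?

**Best answer:** It will probably overlap the SU5416 histogram, well away from vehicle, so those tubes are unlikely to settle the matter. SU5416 is a real AHR agonist that CH223191 inhibits poorly in brief hepatoma reporter experiments. Swapping luciferase for GFP does not change what happens at the receptor. Having a hundred times more antagonist is no guarantee either, because blockade varies with the ligand and SU5416 is potent enough that your dose may be saturating.

I would plan on keeping four fifths or more of the induction, treating that as a guess. The evidence is slim, comes from luciferase assays and is mixed across labs, so test it on your line.

1. Map fluorescence against time and dose. Avoid simply moving to an overnight treatment, because the SU5416 response can fade by 24 hours.
2. Hold SU5416 constant and run a CH223191 dilution series. Do the same with 1 nM of the dioxin TCDD, which should be blocked.
3. Run an SU5416 series reaching below its EC50, with and without 10 µM antagonist. If only the low doses are inhibited, the high ones are probably outcompeting it. If the curve hardly moves while TCDD is suppressed, suspect ligand selectivity. If neither agonist is inhibited, fix the assay first.
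4. From the medians on a linear scale, compute (combination − antagonist alone) / (agonist alone − vehicle). Detecting a drop with 80% power at the 5% level takes roughly 16 × (SD / difference)² replicates per group. Count independent cultures, since thousands of events from one tube are still one replicate. If you have fewer, give a confidence interval instead of saying there was no effect.
5. If inhibition is slight, give the reviewer AHR-deficient cells alongside parental or rescued cells. Back that up with competitive binding or cells lacking ARNT, the receptor's partner. SU5416 should lose its effect without either protein.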